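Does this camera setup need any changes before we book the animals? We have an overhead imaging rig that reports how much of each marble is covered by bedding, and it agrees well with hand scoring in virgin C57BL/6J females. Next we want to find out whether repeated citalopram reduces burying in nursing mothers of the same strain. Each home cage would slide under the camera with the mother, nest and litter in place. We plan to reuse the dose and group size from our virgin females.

Take the litter out of the test. A C57BL/6J mother with her pups buries roughly one marble in 20, whereas a nonlactating mouse tested alone often buries about half. Your camera would accurately record almost nothing in both groups, whether or not the drug worked. A fresh cage will not help if the pups come along.

1. Equalize litters and fix the test day, for example six pups and postpartum day 10.
2. Put each dam alone under the camera on 5 cm of sawdust. Keep her pups warm in another room, beyond the reach of their ultrasonic calls.
3. Wait 30 minutes, lay out 20 marbles, and take the image 20 minutes later. Count marbles at least two-thirds covered, and keep separation time identical for everyone.
4. Pilot untreated dams with and without pups. The gap between the means is roughly the largest decrease you could see. Choose a plausible difference within it and use 16 × (SD / difference)² dams per group for 80% power.
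5. Choose the dose in lactating animals. Citalopram at 5 mg/kg/day intraperitoneally for five days, ending 30 minutes before testing, can bring separated dams close to the pups-present level while leaving virgins unaffected.
6. Confirm that vehicle dams score well above that level. Check sedation with rotarod and activity measurements, comparing treated dams with vehicle dams, since mothers move less than virgins anyway.
7. If you want to claim that mothers respond differently, run virgins alongside them and test the state-by-drug interaction.

Report the result as burying during pup separation, which may differ from baseline anxiety. The evidence behind these expectations is limited, so let your pilot confirm them. If the litter has to stay under the camera, choose a different primary outcome.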